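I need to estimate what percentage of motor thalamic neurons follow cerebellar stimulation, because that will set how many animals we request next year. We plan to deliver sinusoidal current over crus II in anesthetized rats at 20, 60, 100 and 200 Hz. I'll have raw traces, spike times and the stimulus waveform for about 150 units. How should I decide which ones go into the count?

Count a neuron when the larger of PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| exceeds 4.2/√N, where θ are its N spike phases. Apply this workable, conservative rule at every frequency.

Near 100 Hz, expect roughly three quarters of responsive cells to fire at two phases about 180° apart. These cancel in the ordinary phase-locking value, PLV1, so using it alone would undercount responders. Doubling the phases aligns the peaks.

Where PLV2 passes and is larger, inspect waveforms and residual artifact across phases, and fix and rescore contaminated recordings. Base your animal request on the resulting percentage.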